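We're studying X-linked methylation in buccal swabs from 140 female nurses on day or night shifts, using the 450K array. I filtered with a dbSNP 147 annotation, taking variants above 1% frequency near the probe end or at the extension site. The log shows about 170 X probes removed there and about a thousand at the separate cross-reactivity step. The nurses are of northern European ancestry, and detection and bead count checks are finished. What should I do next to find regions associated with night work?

You can move straight to the regional analysis with the probes you have.

Polymorphism filtering goes wrong on X when the chosen list has no entries there. That is true of the Chen 2013 polymorphic list, and anyone judging by its array-wide removal rate would wrongly assume that X had been cleaned. Your log gives a direct X count from a later reference, and 170 is within the roughly 150–180 expected at your threshold. Your cross-reactive losses are also ordinary, so there is no reason to refilter.

1. Fit a model of M-values on shift type at each retained probe, adjusting for age, smoking, batch and estimated cell composition.
2. Combine evidence across neighboring probes with your usual region-finding method, and correct for multiple testing.
3. Plot beta values across the leading regions to see the size and consistency of each difference.
4. Copy the annotation version, frequency threshold and logged removals into your methods section.

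You can accurately describe these X data as filtered for known common polymorphisms.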